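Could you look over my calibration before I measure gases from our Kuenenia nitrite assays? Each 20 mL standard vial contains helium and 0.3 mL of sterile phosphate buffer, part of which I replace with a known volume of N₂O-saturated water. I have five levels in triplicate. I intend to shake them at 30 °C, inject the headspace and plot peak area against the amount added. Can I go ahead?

Injecting too soon would leave excess N₂O dissolved and make your standards read low, so shake them as planned. The reason to leave vials standing applies to active anammox extract, where limited observations suggest that shaking slows nitrite reduction. Your standards contain no enzyme, and their N₂O content is fixed by what you add. Mixing simply speeds equilibration. Keep the seals tight, match the samples' temperature and liquid volume, and check that extra shaking no longer changes the peak area. Then fit your calibration as usual.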